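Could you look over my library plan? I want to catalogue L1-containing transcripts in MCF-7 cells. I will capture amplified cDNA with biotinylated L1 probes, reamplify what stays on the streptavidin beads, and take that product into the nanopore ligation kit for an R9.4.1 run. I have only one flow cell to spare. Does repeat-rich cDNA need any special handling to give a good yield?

Use the standard ligation protocol as written. Your probes do the enrichment, and reamplification gives you ordinary double-stranded PCR products whose ends should all receive adapters.

Special handling is needed when repeats in amplified human cDNA are selected by dephosphorylating the pool and cutting it with Cas9. In those libraries, adapter ties up more than half the pores. Blocking 3′ ends with terminal transferase and ddGTP at the outset largely clears that, and a protease digestion after cutting lifts the yield again. Your workflow involves neither phosphatase nor Cas9. Blocking would cap the only ends you have to ligate, and the protease would have no Cas9 to remove.

Keep the post-capture PCR to the fewest cycles that supply enough material, since extra cycles favour short products. Purify the DNA, measure its concentration and size, and work out the molar input the kit calls for. Then end-repair, dA-tail, ligate and wash with Short Fragment Buffer. Load that library on your spare flow cell with no added treatments.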